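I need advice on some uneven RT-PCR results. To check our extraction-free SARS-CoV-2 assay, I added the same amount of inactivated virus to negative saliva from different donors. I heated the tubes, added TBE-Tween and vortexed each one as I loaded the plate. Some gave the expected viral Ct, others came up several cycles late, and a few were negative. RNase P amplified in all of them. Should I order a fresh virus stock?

Before replacing the stock, take out the vortexing at loading. It lifts saliva debris into your pipette tip, and that debris probably inhibits amplification. Your RNase P results do not clear the samples, because that target can amplify while the viral one fails.

Repeat the experiment with a few dozen donors, kept separate. Once the saliva is heated, cooled and mixed with its equal volume of 2× buffer, give it at least five undisturbed minutes upright at room temperature. Put 5 µL of the liquid above the sediment into 15 µL of master mix, with no flicking or pipette-mixing of the tube. Then vortex those same tubes and load comparison wells, using replicates for both conditions. You need this comparison because not every lab sees the same benefit.

Count detections each way and subtract the expected Ct from each observed value. At full efficiency, every cycle of delay represents another twofold apparent loss.

If settling wins, make it routine, but expect a few samples to stay negative with normal RNase P. Those need RNA extraction or, for patients, a swab.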